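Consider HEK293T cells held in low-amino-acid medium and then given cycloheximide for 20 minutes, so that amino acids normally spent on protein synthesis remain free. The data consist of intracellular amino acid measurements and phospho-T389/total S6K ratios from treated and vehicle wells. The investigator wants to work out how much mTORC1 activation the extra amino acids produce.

Start with what sets the signal. It depends on amino acids, A, and on inhibitors, including the GATOR1 subunit NPRL2, whose abundance is N.

With synthesis rate s and decay constant k, dN/dt = s − kN. Cycloheximide makes s nearly zero, giving N/N₀ = exp(−kt) = 2^(−t/h), where h is the half-life. Taking h as roughly 15 minutes leaves about 40% at harvest. This value describes overexpressed, tagged protein, so endogenous loss may be slower.

For small changes, the signal shifts by approximately aΔA − bΔN, where a and b are unknown sensitivities to stimulation and inhibition. Rising A and falling N can both increase it, and one endpoint cannot separate them.

It follows that A should be changed directly. Remove amino acids for 50 minutes, return them to normal concentrations for 10 at constant serum and glucose, and compare with mock-treated starved wells.

If the drug is indispensable, measure N at 0, 5, 10, 15 and 30 minutes. Plotting ln N against time gives h = −0.693/slope. Unless A and phosphorylation increase before N declines, conclude only that translation inhibition affects signaling.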